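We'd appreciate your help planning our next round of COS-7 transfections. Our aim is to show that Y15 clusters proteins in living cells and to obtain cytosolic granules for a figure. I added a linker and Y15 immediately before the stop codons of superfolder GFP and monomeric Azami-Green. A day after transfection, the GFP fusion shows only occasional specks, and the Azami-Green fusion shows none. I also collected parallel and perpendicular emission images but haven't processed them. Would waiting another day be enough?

I would spend that day recloning. Both proteins end in Y15, a position where this tag can assemble poorly, and waiting leaves that unchanged.

1. **Reposition the tag.** Make start, Y15, short glycine linker, protein, stop your default. Also make start, protein, linker, Y15, HA, stop. Keep all fifteen residues, because shorter tags assemble less readily.

2. **Run the old and new layouts together at matched expression.** The benefit of a trailing peptide is known only for superfolder GFP with HA, and it is unexplained. Check it for each cargo, and don't assume another tail will do.

3. **Add controls.** You need untransfected cells, each untagged protein, and fusions with a proline in the middle of Y15 to disrupt the β-strand.

4. **Process the polarization images.** Subtract the untransfected-cell background from each channel, then calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects unequal detection. Energy transfer between neighbors should bring a working GFP fusion to about half the control value.

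5. **Read each image with its r value.** An even glow with unchanged r points to failed assembly, so check position and expression. An even glow with low r points to clusters below the resolution limit. Expect the latter from properly tagged monomeric Azami-Green, because visible puncta seem to need the cargo itself to oligomerize. Superfolder GFP probably manages through weak dimerization.

6. **Confirm independently.** Centrifuge lysates and compare the fractions. Roughly half or more of the N-terminally tagged GFP should sediment, while controls should remain largely soluble.

7. **Make the granules for your figure.** Use tagged tetrameric Azami-Green as a scaffold and co-express any tagged monomers you want recruited. If you use superfolder GFP, add a nuclear export signal, since its granules are mostly nuclear.

These granules will be solid-like, so avoid follow-up experiments that depend on dissolving them again.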